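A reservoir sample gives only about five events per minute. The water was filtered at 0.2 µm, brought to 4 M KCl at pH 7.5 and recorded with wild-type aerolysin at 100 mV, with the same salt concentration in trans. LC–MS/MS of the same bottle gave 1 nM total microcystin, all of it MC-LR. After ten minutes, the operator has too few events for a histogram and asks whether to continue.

Continue recording. Low counts can signal an occupied aerolysin pore when MC-LR is far above its working level of about 50 nM, when MC-LY or MC-LW exceeds about 25 nM, or when hydrophobic congeners linger at 100 mV. Those cases call for dilution or 160 mV. This bottle holds only MC-LR, at one fiftieth of its working level, and roughly 0.08 events per second is normal there. Diluting would only lengthen the wait.

1. Leave the sample as it is and stay at 100 mV, which suits MC-LR. Make the routine check that events have a single level and end at the open-pore baseline.

2. Accumulate more than 500 events, using at least three pores. At this rate, budget about two hours of total recording, plus setup. Set the software to retain events lasting as long as 10 seconds.

3. Convert each event to percent blockade with 100 × (I₀ − I)/I₀, where I₀ is the current through the empty pore and I is the current during the event. Fit a Gaussian to the blockades and an exponential to the dwell times. The peak should fall between 40% and 60%.

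4. Extract the event frequency by fitting an exponential to the intervals between events. Record a blank for long enough to estimate its rate, since a little background matters at this level.

5. Read the concentration from an MC-LR calibration made at the same voltage, pH and salt concentration. Compare it with the LC–MS/MS value, because evidence for agreement in natural water is still limited.

6. Add a small MC-LR spike afterward and confirm that the same peak grows. Reservoir water can shift its position slightly.

If speed matters for future samples, 0.15 M KCl in cis against 4 M in trans raises the MC-LR rate about tenfold. That arrangement needs its own calibration and a check in your water.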